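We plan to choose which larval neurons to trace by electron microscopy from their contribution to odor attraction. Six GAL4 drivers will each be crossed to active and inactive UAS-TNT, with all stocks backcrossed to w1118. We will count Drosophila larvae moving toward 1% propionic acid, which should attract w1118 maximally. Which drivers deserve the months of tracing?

With these stocks at 1%, even backcrossed controls can show weakened attraction, so irrelevant neurons could make your shortlist.

1. Add both TNT lines without drivers. The active stock might impair attraction alone, though background or batch differences could also weaken controls.
2. Pilot all controls beside w1118. If any lags, try higher doses and fix the lowest that clearly attracts them all; 5% is workable.
3. Run each driver's four genotypes together, so that they share conditions.
4. Trace only neurons whose silencing lowers attraction below both driverless active TNT and driver with inactive TNT, by ANOVA with post-hoc tests.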